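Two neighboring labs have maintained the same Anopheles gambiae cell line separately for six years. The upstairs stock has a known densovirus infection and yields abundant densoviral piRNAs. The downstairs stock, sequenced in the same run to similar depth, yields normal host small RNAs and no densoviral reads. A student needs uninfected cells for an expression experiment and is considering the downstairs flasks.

**Does the contrast show that the downstairs cells are uninfected?**

No. Reads reflect what each stock's silencing pathways process, so two infected stocks can give opposite profiles. How often this happens is unknown.

**Doesn't the upstairs library serve as a positive control?**

It shows that the workflow captures densoviral piRNAs when cells make them. It cannot show that the downstairs cells would make any.

**What should the student do?**

Test the downstairs stock by PCR for two densoviral regions, with host-gene, positive and water controls. Until then, its status is undetermined.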